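To identify peptides without a genome, analysts can predict sequences from mass spectra and search against those predictions. Keeping weak predictions backfires, because each spectrum is awarded to just one sequence, and wrong variants beat the correct ones to it.

A microbiologist testing whether a bacterium induces fungal pigment meets something similar. Well-fed, dense fungus hardly colours, possibly because so many cells divide the inducer among them. In both cases, claimants multiply while the thing claimed does not.

Exercise

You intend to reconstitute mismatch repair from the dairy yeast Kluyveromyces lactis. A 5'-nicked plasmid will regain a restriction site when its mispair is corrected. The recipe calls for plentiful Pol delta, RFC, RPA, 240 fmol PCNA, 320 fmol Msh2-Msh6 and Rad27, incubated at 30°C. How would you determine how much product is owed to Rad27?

Solution

Look for a component that several others need. Adding a claimant can weaken the rest, so activities measured apart need not add up. PCNA resembles the spectrum or the inducer, and Msh2-Msh6 may take Pol delta's share. Since Pol delta can restore the site alone by strand displacement, subtracting its unopposed yield could hide real Rad27 activity. Nor can you thin out the rival without altering the repair you want to measure.

In budding yeast, Msh2-Msh6 in slight excess over PCNA trimer all but removes displacement product until nuclease is present. It acts through PCNA even when unable to bind mispairs, possibly by competition. Suspect this in your species, and test it. Run the polymerase mix alone, plus Msh2-Msh6, plus Rad27, and plus both, starting with 5 pmol Rad27 per 10 µL. If it applies, a product with one slow, flap-bearing fragment should disappear with Msh2-Msh6, and mature product should appear with both. Assess Rad27 against the lane containing Msh2-Msh6 without nuclease.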